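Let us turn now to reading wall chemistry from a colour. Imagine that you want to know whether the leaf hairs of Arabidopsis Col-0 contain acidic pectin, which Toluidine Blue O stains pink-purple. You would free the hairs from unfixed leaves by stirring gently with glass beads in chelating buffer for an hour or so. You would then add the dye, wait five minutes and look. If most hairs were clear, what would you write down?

Writing "no pectin" would deny these hairs something they contain. Five minutes colours most vortexed Col-0 hairs, but most stirred ones remain pale at that point. After an hour, both kinds are pink-purple. The explanation is still in question, but the remedy works. Mix 20 µL of suspension with 20 µL of dye, keep it dark for at least an hour, and then view it under brightfield. Whenever you compare samples, release and stain them all alike. For stirred hairs, wait the full hour before you write anything.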